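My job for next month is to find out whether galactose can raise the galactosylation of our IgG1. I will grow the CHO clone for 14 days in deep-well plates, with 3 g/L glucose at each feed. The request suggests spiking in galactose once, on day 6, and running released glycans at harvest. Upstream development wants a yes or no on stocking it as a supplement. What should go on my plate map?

A negative from that spike wouldn't justify a no. Galactose can look nearly inactive as a bolus on top of full glucose, yet raise galactosylation when it replaces much of the glucose feed. At high replacement, the gain is roughly a quarter relative to control. Labs get different results, so I need to see both regimens in our clone.

I'll run replicate wells of glucose alone, the requested spike and replacement from day 4. For a replaced fraction f, each feed gets f × 3 g/L galactose and (1 − f) × 3 g/L glucose. At 83.3% by mass, that means 2.5 g/L galactose and 0.5 g/L glucose. I'll also step down to 41.7% and 20.8%.

I need titer with the glycans, plus viability, osmolality and residual glucose along the way. If glucose runs out, I'll try a lower fraction.

If the spike works, we keep it. If only replacement works, I'll recommend the lowest useful fraction with acceptable titer. I'll answer no, for these conditions, only if both fail.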